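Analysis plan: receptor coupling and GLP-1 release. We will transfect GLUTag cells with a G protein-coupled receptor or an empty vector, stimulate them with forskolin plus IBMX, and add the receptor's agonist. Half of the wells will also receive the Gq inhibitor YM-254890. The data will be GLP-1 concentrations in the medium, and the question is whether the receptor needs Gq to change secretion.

Use 300 nM phorbol 12-myristate 13-acetate (PMA) as the main stimulus. YM-254890 (YM) suppresses forskolin/IBMX-evoked secretion in GLUTag cells even at 100 nM and without any added receptor, so a drop on that background cannot simply be credited to the receptor. It does not detectably reduce the PMA response.

Choose the lowest YM dose that maximally inhibits agonist-evoked calcium flux, and verify that calcium responses to 15 mM KCl survive. In both transfection groups, measure basal, PMA-only and PMA-plus-agonist secretion, each with vehicle and with YM.

Two conditions must hold before interpretation: YM spares the stimulus, and the receptor's effect is detectable. PMA can weaken that effect. If it disappears, try 50 mM KCl, which largely escapes suppression on limited evidence, and check both conditions again.

Report agonist wells as a percentage of stimulus-only wells, separately for vehicle and YM, alongside raw values. An effect that shrinks with YM will support Gq involvement. Although PMA might mask an additional Gq contribution by activating protein kinase C, we will report a clear, unchanged effect as not needing Gq.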